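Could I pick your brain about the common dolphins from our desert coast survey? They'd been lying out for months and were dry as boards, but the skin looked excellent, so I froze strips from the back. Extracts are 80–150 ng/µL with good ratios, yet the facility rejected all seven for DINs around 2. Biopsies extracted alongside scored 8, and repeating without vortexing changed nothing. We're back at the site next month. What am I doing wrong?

Your extraction is fine, as the biopsies show. The DNA almost certainly broke down on the beach. Dried skin can look perfect after months of heat and UV, and the back gets the most sun. Yield and ratios don't measure length, and some of that DNA may be microbial.

Next month, change what you collect:

- Prioritise deep muscle, below and behind the dorsal fin, frozen at −20 °C without ethanol. It can keep longer DNA than skin in mummified dolphins, probably because it dries under cover. Yields are low, so take extra. This may not hold everywhere, so compare DINs with skin from a few animals.
- As backup, take the periotic (dense ear bone) and several teeth per animal, since mineral protects DNA. Powder 50 to 100 mg without heating it, digest in EDTA and proteinase K, and use a silica method that retains short fragments.
- Take shaded skin in 96% ethanol for comparison, avoiding anywhere damp or rotted, and keep other dry samples on silica gel.
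- Sample any fresh carcass straight into ethanol or salt-saturated DMSO, as that is your most reliable source of high DINs.

If muscle fails the DIN cutoff, as bone probably will, ask the facility to waive it or use a museum DNA lab. Your seven extracts may already be adequate for short reads. Before the trip, check fragment sizes, make two or three degraded-DNA libraries (skip fragmentation below about 500 bp), and sequence a few million reads each. The fraction mapping to dolphin will tell you whether you need new tissue at all. Screen muscle likewise, since long fragments can be microbial too.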